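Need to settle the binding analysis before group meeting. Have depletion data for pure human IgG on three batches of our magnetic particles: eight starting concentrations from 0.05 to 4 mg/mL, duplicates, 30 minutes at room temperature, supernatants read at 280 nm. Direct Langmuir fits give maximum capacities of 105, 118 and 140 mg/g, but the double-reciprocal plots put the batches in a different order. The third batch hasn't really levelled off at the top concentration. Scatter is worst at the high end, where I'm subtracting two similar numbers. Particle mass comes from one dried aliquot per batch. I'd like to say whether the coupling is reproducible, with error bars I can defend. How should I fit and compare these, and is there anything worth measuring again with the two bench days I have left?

Use the direct fits and drop the double-reciprocal plots, which magnify errors at low concentrations. You can't yet claim the batches differ or agree: 140 mg/g is an extrapolation, and any dry mass error scales a batch's whole curve.

I'd spend the two days like this:

1. Dry three water-washed aliquots per batch to constant weight, ideally at least 10 mg each, resuspending before every draw.
2. Repeat the high end in triplicate, extending to about 8 mg/mL, with enough particles to remove at least 25% of the IgG. Include particle-free controls and IgG-free blanks, since fines inflate A280.
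3. Compare 30 minutes with two hours to check equilibrium. If the scatter persists, elute and measure bound IgG as a cross-check.

Fit the measured supernatant concentration against starting concentration using Langmuir plus the mass balance, which keeps the same error off both axes. Keep replicates separate and weight for the trend in scatter. Report profile-likelihood 95% intervals with mass uncertainty included in the fit, then compare shared and separate capacities.

Choose an acceptable difference beforehand, perhaps 15%, and claim agreement only if the intervals on the batch differences fall within it. For now, you can report 121 ± 18 mg/g (SD, three batches), with one capacity poorly constrained. If that batch never plateaus, compare loading at a common free concentration.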